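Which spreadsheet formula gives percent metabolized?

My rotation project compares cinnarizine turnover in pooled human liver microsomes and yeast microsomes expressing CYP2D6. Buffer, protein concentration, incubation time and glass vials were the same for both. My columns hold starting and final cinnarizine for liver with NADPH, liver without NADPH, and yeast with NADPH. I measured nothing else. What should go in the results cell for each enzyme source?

The natural move is to subtract the liver control from both, but that could invent all your yeast turnover, or hide it. Hydrophobic drugs can show background losses tens of percentage points apart between preparations, even under your matched conditions. Evidence across drugs is thin, so check yours by rerunning yeast with and without NADPH.

Use 100 × (parent without NADPH − parent with NADPH) / starting parent, strictly within one preparation. Liver is ready now. For yeast, enter percent recovered and "fraction metabolized undetermined," with no placeholder estimate.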